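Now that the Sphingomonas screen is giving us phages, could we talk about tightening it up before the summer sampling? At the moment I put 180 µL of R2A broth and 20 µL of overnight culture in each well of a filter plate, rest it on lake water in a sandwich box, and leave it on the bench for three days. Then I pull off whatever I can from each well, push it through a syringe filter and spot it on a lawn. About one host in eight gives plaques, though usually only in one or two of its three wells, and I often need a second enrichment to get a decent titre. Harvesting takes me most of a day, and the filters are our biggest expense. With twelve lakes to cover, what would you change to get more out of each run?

I'd drop the syringe filters and harvest the whole plate at once. If your membranes are 0.2 µm, they can do the filtering: rinse and blot the underside, stack the plate on a sterile receiver and spin at about 1,000 × g for five minutes. Check with dye first that wells don't cross over, especially if the underdrain is off. If they do, or lake bacteria carry over from the underside, transfer to a fresh filter plate.

Then, in order:

1. Seal every well with adhesive PCR film for the incubation, if you don't already. It sounds as though yours are losing liquid, which unsealed wells can do even while touching the water, and sealing should help both volume and titre.
2. Spot with a multichannel, putting all samples for one host on one lawn. Streak any clearing to confirm plaques.
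3. Give the phages more chance to meet their hosts. Use a generous volume of fresh lake water and stir it slowly, since patchy positives suggest that few phages reach each well.
4. Go from three wells per host to six, pooling them by lake for spotting. Keep them separate if you want more independent isolates.
5. Skip the second enrichment whenever you have plaques. Pick one, purify it and raise the titre with a plate lysate.

One host in eight is a respectable yield, so keep the medium and timing. Compare the old and new methods on one lake before summer, including broth-only wells, and check recovery through the new harvest with one of your phages. Refrigerate spare water from each lake for repeats.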